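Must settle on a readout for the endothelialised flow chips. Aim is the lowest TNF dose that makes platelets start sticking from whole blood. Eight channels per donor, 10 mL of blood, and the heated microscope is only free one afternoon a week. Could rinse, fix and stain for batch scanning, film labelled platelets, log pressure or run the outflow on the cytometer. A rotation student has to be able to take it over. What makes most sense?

I'd rinse, fix and batch scan for platelet area coverage, which is easy to hand over and frees you from the microscope slot. Rinsing can remove weakly attached platelets near threshold, so first film one run through the rinse. If they detach, use live imaging instead.

1. Treat channels for four hours with vehicle or seven TNF doses spanning 0.01 to 10 ng/mL.
2. Perfuse citrated blood at 37 °C for five minutes at about 300 per second, checking that each channel needs under 1 mL.
3. Rinse and fix at the same flow, avoiding bubbles.
4. Stain for CD41 and VE-cadherin, and measure preset fields over intact endothelium, since exposed matrix captures platelets.

Define a positive response beforehand and test about six donors. Pressure and outflow cytometry are too insensitive to sparse adhesion.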